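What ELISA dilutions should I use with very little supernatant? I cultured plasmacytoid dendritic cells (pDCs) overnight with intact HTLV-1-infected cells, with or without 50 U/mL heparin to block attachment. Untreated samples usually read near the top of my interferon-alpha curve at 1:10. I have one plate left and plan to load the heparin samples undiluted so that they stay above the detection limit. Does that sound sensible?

Best answer: Dilute them, because their interferon will probably be higher. Heparin can compete with free virions, but yours sit in a cell-surface matrix that probably shields them, and its long, charged chains may bridge that matrix to pDCs. Undiluted samples could saturate the assay.

Run both arms at 1:10, 1:30 and 1:100, and compare in-range values within donors. The evidence is too thin to predict a fold change. Before calling this arm blocked, count cell conjugates and measure transmission separately, since contacts can rise while transmission shows no detectable change.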